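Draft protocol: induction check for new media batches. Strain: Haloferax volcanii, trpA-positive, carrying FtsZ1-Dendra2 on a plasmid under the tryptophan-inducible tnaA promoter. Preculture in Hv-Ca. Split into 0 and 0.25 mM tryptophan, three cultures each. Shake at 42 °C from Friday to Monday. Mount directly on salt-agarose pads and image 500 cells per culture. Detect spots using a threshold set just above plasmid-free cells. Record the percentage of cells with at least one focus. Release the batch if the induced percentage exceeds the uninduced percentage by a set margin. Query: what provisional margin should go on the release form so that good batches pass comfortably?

The form is meant to establish that a batch supports tryptophan induction, but it records whether each cell has any detectable focus. A margin works only if uninduced cells usually lack one.

Background fluorescence is largely handled by the plasmid-free threshold. Tryptophan carried over from the preculture should also be minor, since acid hydrolysis destroys it in casamino acids. However, plasmid-free cells say nothing about basal expression from the plasmid. The tnaA promoter is considered tight, but this strain makes its own tryptophan and carries multiple copies of the construct. Moreover, the fusion does not need to be abundant enough to assemble alone. It can join structures built by native FtsZ1, which concentrate even a small supply into a visible spot. With the threshold just above background, a faint uninduced ring counts the same as a bright induced one.

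The weekend incubation probably narrows the difference further. By Monday the cultures should be in stationary phase, with ample time to accumulate basal fusion protein and consume some of the modest tryptophan dose. Focus frequency may then mostly reflect how many cells retain FtsZ1 structures. Triplicates and 500 cells would make that percentage precise without making it a measure of induction.

The likely outcome, though not a certain one, is that both conditions show many positive cells and good batches fail for lack of a difference. No percentage margin should therefore go on the form. Replace it with the induced to uninduced ratio of background-subtracted fluorescence per cell, measured in cultures kept in exponential growth, and set the cutoff below the range obtained from several runs of a known good batch.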